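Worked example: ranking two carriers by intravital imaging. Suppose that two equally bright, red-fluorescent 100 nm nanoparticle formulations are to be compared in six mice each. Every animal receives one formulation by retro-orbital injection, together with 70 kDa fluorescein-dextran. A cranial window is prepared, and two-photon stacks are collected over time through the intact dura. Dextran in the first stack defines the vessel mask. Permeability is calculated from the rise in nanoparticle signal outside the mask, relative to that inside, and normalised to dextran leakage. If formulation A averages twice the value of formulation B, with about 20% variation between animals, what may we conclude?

Your readout is red fluorescence accumulating outside a dextran-defined boundary, relative to what remains inside. If neither carrier left the vessels, you would expect a fairly steady halo from optical blur, tracking the blood signal, without a progressive rise. Equal brightness and the intravascular reference make the comparison reasonably fair.

You might wonder whether retro-orbital injection changes delivery to the brain. It drains into the venous circulation, so particles pass through the heart and lungs before reaching cerebral arteries, as they do from the tail. An incomplete injection changes the blood concentration, which your calculation accounts for. To create this result, the route would need a twofold effect specific to one formulation, which is implausible.

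Window injury and leaky dural vessels could also add extravascular signal. However, both groups have the same surgery, dextran normalisation helps account for differences in leakiness, and optical sectioning lets you keep the analysis below the meninges. Released dye could mimic particles, but nothing you describe suggests that one label is less stable.

With 20% variation and six mice per group, the twofold ratio has a rough 95% interval of 1.5 to 2.6. You can conclude that A has about twice the dextran-normalised apparent permeability of B in the imaged vessels, and rank it higher. The measurement does not by itself identify the crossing mechanism or the total brain dose, which also depends on circulation time.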